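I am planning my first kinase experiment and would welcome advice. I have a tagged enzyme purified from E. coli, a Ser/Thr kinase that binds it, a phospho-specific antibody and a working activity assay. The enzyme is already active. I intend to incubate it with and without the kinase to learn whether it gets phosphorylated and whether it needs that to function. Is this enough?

You also need a baseline known to lack phosphate. Even an enzyme with no kinase domain can apparently leave E. coli phosphorylated enough to work, so both your samples could be activated already. The frequency is unknown, so check yours. Prepare four samples: as purified, mock-treated, lambda phosphatase-treated, and phosphatase-treated followed by kinase and ATP. Remove the phosphatase before adding kinase. Measure activity and phospho-signal per amount of enzyme. Losing and regaining both suggests that phosphorylation promotes activity, with the recovery arguing against handling damage. Activity that outlasts confirmed dephosphorylation shows independence in that assay.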